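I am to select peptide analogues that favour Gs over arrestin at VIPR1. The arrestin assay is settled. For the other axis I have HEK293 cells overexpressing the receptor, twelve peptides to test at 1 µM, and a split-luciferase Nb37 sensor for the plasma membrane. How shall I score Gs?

One reporter would be choosing my winners, and a reporter with an overlooked second audience misassigns credit. Trpv1-Cre, used to target mouse pain neurons, also marks some position sensors for the back, so a postural defect after ablation could be pinned on the wrong cells.

My overlooked contributor is Gq/11, which VIPR1 also engages. A peptide that drives it strongly could pass for an excellent Gs agonist.

Nb37 registers both pathways, so I'll screen with Gq/11 inhibited. Cells get 1 µM YM-254890 for 30 minutes before the baseline, and it stays until the last reading. I'll run matched DMSO wells to see what was removed, subtract vehicle within each pretreatment, and score every peptide on its inhibited trace.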